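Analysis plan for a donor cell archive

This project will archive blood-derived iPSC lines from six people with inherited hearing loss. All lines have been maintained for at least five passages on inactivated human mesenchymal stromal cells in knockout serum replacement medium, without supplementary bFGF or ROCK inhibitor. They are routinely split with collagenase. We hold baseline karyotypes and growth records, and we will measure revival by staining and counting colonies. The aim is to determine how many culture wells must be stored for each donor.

These lines are already adapted to human mesenchymal feeders without bFGF, and that changes how they should be frozen. Under these conditions, Accutase-dissociated cells can revive as more colonies than collagenase fragments do. Simply freezing our routine harvest could therefore waste donor material. Poor survival per cell does not settle the matter, because a well contains many more cells than fragments.

Preparation. Each donor will contribute paired wells from a six-well plate. One will be harvested with collagenase. The other will receive a PBS rinse and 1 ml of Accutase at 37°C until its colonies separate readily, with nine minutes as a provisional time. We will triturate gently, dilute with about 4 ml of medium, filter through a cell strainer, count, and pellet at about 200 × g for five minutes. Both harvests will undergo identical DMSO freezing at one well per vial.

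Revival. Three wells of fresh mesenchymal feeders will each receive one tenth of a vial. No bFGF will be given at any stage, because it reduces single-cell recovery on these feeders and could obscure the benefit.

Outcome. At about day 12, we will count colonies that are both alkaline phosphatase-positive and morphologically undifferentiated, and calculate:

Yield per harvested well = mean colony count ÷ 0.1.

If clumps need heavier seeding to be countable, their actual fraction will replace 0.1.

Decision. Each line will be archived by its higher-yielding harvest, provided that revived cells retain pluripotency markers and a normal karyotype. This check matters because dissociation may enrich abnormal clones. The number of wells to store is the total number of colonies required divided by the yield, rounded up.

Limitations. Existing support is too sparse to predict an effect size. Our design cannot separate enzyme from aggregate size, and it does not address EDTA harvesting, long-term quality or other culture systems.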